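A tumour cell in a blood sample is recognised by the glow of antibodies bound to its cytokeratin. Directly labelled antibodies show cells rich in this protein, but miss most cells that have little. A stain validated on a bright cell line therefore undercounts dim ones until the signal is amplified.

Likewise, the yeast complex HOPS links artificial vesicles made with a little of the lipid PI3P. Its relative CORVET can look inactive on that recipe, and needs about a tenth of the lipid to be PI3P, in a suitable background. Both tests were set for an easy subject.

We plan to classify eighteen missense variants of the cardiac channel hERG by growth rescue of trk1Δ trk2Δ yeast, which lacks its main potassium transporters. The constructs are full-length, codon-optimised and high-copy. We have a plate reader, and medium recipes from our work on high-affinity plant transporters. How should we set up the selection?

Those recipes also come from strong performers, and a weaker one can fall below the level at which anything registers. Potassium corresponds to PI3P, and hERG to CORVET, probably because the very negative yeast membrane keeps it mostly shut. At the customary 1 mM or less, working variants could all be classed as dead.

Full-length hERG can rescue at about 5–10 mM KCl, though results differ between labs. Too much potassium lets the host grow unaided, so locate the window yourself.

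1. Pregrow unmutated hERG and empty-vector strains in 100 mM KCl, and wash thoroughly.
2. Inoculate inducing medium, pH 6.0, at OD 0.05 with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl.
3. Record for four to five days at room temperature.
4. Score variants, including a known inactive allele, where the controls differ most, just below the concentration at which empty vector starts growing.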